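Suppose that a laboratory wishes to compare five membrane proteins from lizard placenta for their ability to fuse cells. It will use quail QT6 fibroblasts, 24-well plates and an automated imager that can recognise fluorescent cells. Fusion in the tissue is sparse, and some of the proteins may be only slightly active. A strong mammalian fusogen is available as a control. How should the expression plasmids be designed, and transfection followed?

The difficulty is that faint activities must be told from none, while the instrument invites an addition to every construct. An addition that is harmless to a robust protein may put a feeble one out of sight. Its harmlessness has to be shown for each protein, and cannot be borrowed from the control.

The obvious addition here is IRES-GFP, which would let the imager find transfected cells without altering the candidates. With weak small fusogens, however, this cassette can yield green cells and no syncytia from an ORF that works when expressed alone. The effect is unexplained, and whether it extends to placental proteins in quail cells is unknown. If it does, the survey would overlook real fusogens.

The primary plasmids should therefore each carry one untagged ORF, alone on its transcript, in a common backbone. Follow transfection with GFP in parallel wells, and have the imager find syncytia from nuclear and F-actin stains. Run empty vector and the known fusogen in both QT6 and a highly transfectable line such as 293T. If reporter versions are wanted, compare each with its plain counterpart at 18 and 48 hours, which should reveal any loss of detection. Where they disagree, take the activity call from the plain construct, and postpone tagging until that call is made.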